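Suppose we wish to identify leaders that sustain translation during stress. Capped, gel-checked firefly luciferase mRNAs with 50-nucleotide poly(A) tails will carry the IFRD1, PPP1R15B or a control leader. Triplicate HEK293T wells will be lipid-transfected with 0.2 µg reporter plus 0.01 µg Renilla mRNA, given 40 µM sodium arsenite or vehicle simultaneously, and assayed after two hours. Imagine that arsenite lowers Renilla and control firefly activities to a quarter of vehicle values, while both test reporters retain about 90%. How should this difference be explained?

Your endpoint sums all the luciferase made over two hours, so it is worth asking whether mRNA lifetime could mimic resistant translation. To offset a fourfold repression, arsenite would have to extend the productive life of just the test mRNAs about 3.6-fold. Alternatively, those mRNAs would have to finish nearly all their translation before the stress took hold. Neither is likely. Arsenite acts within tens of minutes, while lipid delivery is still getting under way, and capped, tailed mRNAs generally remain active for hours. These unspliced transcripts also lack the exon junction complexes that promote nonsense-mediated decay.

A general effect on uptake or luciferase activity fails too, since the control firefly shares the same delivery and enzyme, and Renilla falls in the very wells where the test reporters hold up.

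The best explanation is that the IFRD1 and PPP1R15B leaders sustain translation when arsenite induces eIF2α phosphorylation and suppresses general initiation. Both contain upstream open reading frames, whose inhibition is probably relieved as ternary complex becomes scarce. Report this as resistance to repression, because the roughly 3.6-fold rise in firefly/Renilla comes from Renilla falling, while absolute output is merely maintained. Mutating the upstream start codons would test that mechanism.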